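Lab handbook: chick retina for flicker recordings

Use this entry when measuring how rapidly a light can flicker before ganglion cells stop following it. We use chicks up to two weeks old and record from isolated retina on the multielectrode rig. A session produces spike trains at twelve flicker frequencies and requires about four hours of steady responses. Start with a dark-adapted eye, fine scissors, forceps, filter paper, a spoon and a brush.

1. Dissect under infrared light in oxygenated, high-magnesium Ringer. Minimise cuts, because injury can start spreading depression, a depolarising wave capable of silencing the entire preparation.
2. Remove the vitreous and take a 4 mm central dorsal slab, avoiding the pecten, optic disc and area centralis, which record poorly.
3. Flatten it ganglion-cell-side down on filter paper, noting any folds. Peel off the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
4. **Cut a rounded piece, 2–3 mm across, from an area that never folded.** Smaller is better than creased. The familiar notched square is risky because corners tend to trigger waves despite the magnesium. Sketch the orientation instead.
5. Transfer by spoon, steadying the margin with forceps. Trim off the gripped tissue in a smooth curve, since it is injured too.
6. Brush it into position, ganglion cells down. Wick dry and immediately add Ringer. Allow 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.
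7. Confirm steady flash responses, since rounding is supported only by experience. Trace any milky front to its source and correct that fault next time.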